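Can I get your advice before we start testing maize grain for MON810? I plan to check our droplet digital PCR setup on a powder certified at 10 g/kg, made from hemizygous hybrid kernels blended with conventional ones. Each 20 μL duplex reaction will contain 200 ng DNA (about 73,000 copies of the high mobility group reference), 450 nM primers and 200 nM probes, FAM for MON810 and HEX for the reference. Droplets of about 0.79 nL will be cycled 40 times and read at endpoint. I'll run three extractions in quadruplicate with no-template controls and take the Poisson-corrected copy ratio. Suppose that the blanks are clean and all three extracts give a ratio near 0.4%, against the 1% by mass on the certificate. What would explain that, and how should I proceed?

A copy ratio near 0.4% is what this powder should give. Hemizygous kernels carry MON810 on half the embryo's genome copies and, when inherited paternally, a third of the endosperm's.

Could the abundant reference be suppressing MON810? At roughly three reference copies per droplet, most MON810 molecules do share a droplet, but only with a few competitors. Competition could lower endpoint fluorescence, but would lose counts only if double-positive droplets fell below the FAM threshold, which is unlikely with well-separated clusters.

Zygosity explains your result. Proceed with testing, converting copy ratios to mass fractions with the factor for this material, roughly 2.5, for grain of comparable zygosity.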